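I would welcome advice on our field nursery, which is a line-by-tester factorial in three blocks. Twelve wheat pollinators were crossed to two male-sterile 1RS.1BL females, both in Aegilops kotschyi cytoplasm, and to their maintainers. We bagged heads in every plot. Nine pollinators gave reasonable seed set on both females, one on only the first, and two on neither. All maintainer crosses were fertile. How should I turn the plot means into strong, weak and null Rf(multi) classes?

Your plot means describe how those hybrids perform, but they cannot assign weak or null alleles. A 1BS arm that restores well in one background can give almost nothing in another F1. It can also go from near-sterility in the F1 to ordinary restoration in the first backcross, with no increase in copy number. Extra blocks would only measure the same F1s more precisely, and the fertile maintainer crosses merely show that the cytoplasm is involved.

Count the nine as carriers. The pollinator that worked on one female evidently can restore too. Leave the last two unclassified, even though they failed twice, and take all the failed combinations forward.

1. Grow reserve F1 seed, bag the heads against stray pollen, and pollinate them with the matching 1RS.1BL maintainer. The offspring will have kotschyi cytoplasm and can inherit an intact 1BS only from your pollinator.
2. Use markers or chromosome banding to retain 1B + 1RS.1BL seedlings. Plan on discarding half. Leaving the others in would roughly halve the mean of a restored plot.
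3. Plant each block with these selections, an established restorer at one dose, the sterile females and wheat-cytoplasm checks.
4. Bag before anthesis and record seeds per spikelet for individual plants.
5. Judge them against the one-dose check, which should give about 2, where full fertility is about 3. Reaching that level is the most probable result and indicates a functional allele.
6. Where sterility continues, backcross again and require the same outcome with both testers before calling the allele nonrestoring.

Please do not replace this with F2 plots. Restorer-bearing pollen has such an advantage that sterile segregants may scarcely appear.

What is known comes from limited greenhouse work, and the mechanism is unresolved, so let your field checks decide. Finally, recovery does not rescue the failed hybrids themselves. Any combination you intend to sell must prove fertile as an F1.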